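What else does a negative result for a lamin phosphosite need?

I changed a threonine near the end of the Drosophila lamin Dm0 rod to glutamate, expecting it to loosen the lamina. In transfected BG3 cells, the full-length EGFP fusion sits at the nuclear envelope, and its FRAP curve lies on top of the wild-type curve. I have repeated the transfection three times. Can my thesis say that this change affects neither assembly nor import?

Best answer: You first need to repeat the comparison with farnesylation blocked. The farnesyl group on the C-terminal CaaX motif attaches lamin to membranes, where even a badly polymerizing mutant can look well placed and immobile. Your two assays share that bias, and more replicates will not remove it.

1. Build wild type and mutant with the CaaX cysteine changed to serine, and run them beside your originals. This is the step that matters most. Add free EGFP as a mobility reference.
2. Stay in BG3 cells, match expression, and compare mutant with wild type within each background. Expect weaker rims from anchor removal alone.
3. Count about 200 cells per construct at both 24 and 48 hours, because nuclear accumulation is gradual. Call a cell nuclear or cytoplasmic if that compartment holds at least 75% of the signal. Call the rest mixed.
4. Bleach the rim, nucleoplasm and cytoplasm separately, and compare only matching compartments. Calculate the mobile fraction as (plateau − postbleach)/(prebleach − postbleach). For a circular spot of radius w and recovery half-time t, the diffusion coefficient is roughly w²/(4t).
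5. Incubate purified mutant at 0.1 mg/ml in physiological buffer for an hour, then spin at 12,000 g for 20 minutes. Compare its soluble fraction with those of wild type and a known nonpolymerizing mutant. Remember that aggregates pellet as well as filaments.

If the mutant differs only when nonfarnesylated, the anchor may have been compensating. Cytoplasmic accumulation could reflect either impaired import or impaired retention, and endogenous lamin can hide defects in both backgrounds. The evidence for anchor masking is thin, so let your own four constructs show whether it applies.

If you must submit first, write that you detected no difference in the farnesylated protein and that anchoring could conceal a defect.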